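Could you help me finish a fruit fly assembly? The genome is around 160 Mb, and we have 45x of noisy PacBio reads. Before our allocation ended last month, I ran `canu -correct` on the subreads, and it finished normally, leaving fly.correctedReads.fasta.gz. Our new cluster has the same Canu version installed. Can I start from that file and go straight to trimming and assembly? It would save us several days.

Yes, start from that file. Skipping correction is risky when the reads come from an outside corrector such as CONSENT, which can leave Canu with a badly fragmented, incomplete assembly. Yours came from `canu -correct`, so you are simply running Canu's normal pipeline in separate sittings. Repeating the first stage would gain you nothing.

1. Copy the file over and verify its checksum.
2. Read the correction report to confirm that most of your coverage survived. By default, Canu aims to correct about 40x of the longest reads, so some reduction is expected.
3. Run `canu -trim` with `genomeSize=160m`, declaring the input as corrected PacBio reads.
4. Run `canu -assemble` on the resulting trimmed reads, keeping the genome size and default error rates.
5. Polish the contigs using the original subreads.

Then do the routine checks of contiguity and base accuracy, and compare total length and length in contigs over 50 kb with your genome estimate. Allow for some missing satellite DNA, which is hard to assemble in flies.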